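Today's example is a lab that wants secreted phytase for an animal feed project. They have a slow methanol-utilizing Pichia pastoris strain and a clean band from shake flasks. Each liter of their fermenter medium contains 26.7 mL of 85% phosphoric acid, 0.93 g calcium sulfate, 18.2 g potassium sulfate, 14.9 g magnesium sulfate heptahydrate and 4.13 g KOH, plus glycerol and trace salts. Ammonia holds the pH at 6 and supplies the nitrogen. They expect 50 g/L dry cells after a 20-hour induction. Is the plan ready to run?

Run it as written, with ammonia as the only nitrogen source. Let me show you why we can say that.

The time to worry is when someone has cut these salts to one fifth. The starting ammonium enters the vessel as ammonia neutralizes the phosphoric acid, so less acid means less nitrogen in reserve. The controller responds only to pH and has no way of knowing that the reserve is low. In such a medium, proteolysis can set in abruptly and take all the product, so you would include about 5 g/L ammonium chloride before inoculating. That advice rests on limited experience, and nitrogen starvation is only the suspected trigger.

Now look at the acid in our example. At 26.7 mL per liter, it is at full strength, about 390 mM. The KOH is about 74 mM. At this pH, ammonium is roughly 1.1 times the acid, minus the KOH, which gives about 350 mM. That is the nitrogen in some 60 g/L of dry cells, before we count any ammonia delivered during growth. This lab has an ample reserve, and a supplement would just make the harvest saltier.

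So the procedure is the ordinary one. First, sterilize the salts with the glycerol and let them cool. Second, bring the pH to 6 with ammonia and add the filter-sterilized trace salts. Expect some mineral cloudiness. Third, inoculate, keep dissolved oxygen above about 20%, and wait for the oxygen spike that marks the end of the batch glycerol. Fourth, feed glycerol until you approach the target density, then switch to methanol at a rate suited to a slow strain. Finally, save supernatant through induction, run it on reducing gels, assay the phytase, and harvest when you have the most intact, active enzyme.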